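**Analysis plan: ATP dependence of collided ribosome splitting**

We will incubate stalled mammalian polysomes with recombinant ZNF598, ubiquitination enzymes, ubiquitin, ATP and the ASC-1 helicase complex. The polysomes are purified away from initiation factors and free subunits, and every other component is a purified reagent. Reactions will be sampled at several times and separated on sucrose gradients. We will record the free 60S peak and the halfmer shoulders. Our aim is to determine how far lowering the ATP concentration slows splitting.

**Choice of readout.** We will use the appearance of free 60S and halfmers as the measure of splitting.

Halfmers are unreliable for this purpose in anisomycin-treated cells, where they form even without ZNF598, possibly because initiation complexes accumulate on mRNA. Such experiments call for scoring the movement of polysomes into 60S and 80S. Our reactions contain neither initiation factors nor a starting pool of free 40S, so they cannot load new initiation complexes. A newly formed halfmer can therefore be read in the ordinary way, as an mRNA on which a ribosome has lost its large subunit.

**Procedure.**

1. We will divide each polysome preparation among all ATP concentrations, so that comparisons share the same substrate. Free magnesium will be held constant because it affects subunit association.
2. We will include a zero-time sample and the usual reactions lacking ZNF598 or the helicase, to measure starting material and spontaneous breakdown.
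3. After subtracting a blank gradient, we will integrate free 60S and the halfmer shoulders with fixed boundaries and divide each by total ribosomal absorbance.
4. We will subtract the time-matched value from the reaction lacking ZNF598 to obtain the net amount of each product.
5. We will fit a slope to the early, approximately linear part of each time course. Later points will be excluded because substrate runs down and retained 40S subunits may leave the mRNA.
6. For each product, we will calculate relative activity as 100 × (slope at the test ATP concentration)/(slope at the highest ATP concentration).

**Reporting.** We will show both product curves and their rates, with uncertainty estimated from independent polysome preparations. Slower accumulation of 60S and halfmers will be interpreted as slower splitting. Because ubiquitination and the helicase both consume ATP, the conclusion will apply to the reaction as a whole.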